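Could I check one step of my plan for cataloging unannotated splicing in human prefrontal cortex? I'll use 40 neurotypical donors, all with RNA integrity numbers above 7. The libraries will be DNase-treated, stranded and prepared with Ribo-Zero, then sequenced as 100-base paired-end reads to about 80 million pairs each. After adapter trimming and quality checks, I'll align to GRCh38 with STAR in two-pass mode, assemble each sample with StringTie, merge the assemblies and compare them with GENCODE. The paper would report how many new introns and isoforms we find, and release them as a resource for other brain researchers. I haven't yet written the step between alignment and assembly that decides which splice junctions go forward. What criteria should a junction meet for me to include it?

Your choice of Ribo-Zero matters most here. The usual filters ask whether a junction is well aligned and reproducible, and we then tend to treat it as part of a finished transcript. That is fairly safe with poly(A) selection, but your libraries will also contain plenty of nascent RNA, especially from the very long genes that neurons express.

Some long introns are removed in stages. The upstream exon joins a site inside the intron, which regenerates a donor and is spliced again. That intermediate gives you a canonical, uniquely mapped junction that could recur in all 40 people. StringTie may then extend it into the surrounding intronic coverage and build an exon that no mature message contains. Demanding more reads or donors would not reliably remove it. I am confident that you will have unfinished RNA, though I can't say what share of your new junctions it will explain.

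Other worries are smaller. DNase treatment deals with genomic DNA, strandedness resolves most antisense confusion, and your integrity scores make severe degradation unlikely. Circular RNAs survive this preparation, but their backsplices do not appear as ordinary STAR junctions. But could all that intronic RNA produce junctions where nothing was spliced? Human introns are crowded with similar repeats, especially Alu elements, and editing or polymorphism makes their reads differ from the reference. STAR may score an unspliced read better by splitting it between two nearby copies. The invented intron could have a canonical motif, long anchors and a unique best alignment, and it could recur because every donor carries those repeats. Conventional filters would pass it, so it risks inflating your count.

I would require a canonical motif and three uniquely mapped fragments in each of three donors, and then test the flanking sequence. Align 100-base windows centered on the two splice sites against each other. Where they are similar, reject the junction if both flanks map to multiple genomic locations or the joined exonic sequence occurs contiguously in the genome. EASTR implements this screen. Remove the failing alignments before StringTie, but keep junctions that merely overlap a repeat, since some are real. Label the survivors as detected in total RNA, which allows for intermediates and template switching.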